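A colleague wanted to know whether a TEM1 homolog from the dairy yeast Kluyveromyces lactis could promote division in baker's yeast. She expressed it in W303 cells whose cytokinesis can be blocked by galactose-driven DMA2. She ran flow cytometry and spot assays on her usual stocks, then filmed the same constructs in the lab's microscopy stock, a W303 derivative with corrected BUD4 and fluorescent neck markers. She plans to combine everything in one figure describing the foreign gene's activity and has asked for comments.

The figure would join observations from cells that may respond differently to her gene. Ordinary W303 makes a truncated Bud4. Correcting it stabilizes split septin rings, which helps imaging, but can also change how far a rescue proceeds. With excess Dma2, hyperactive Tem1 restores septin clearance and proliferation under either allele, yet restores division by cytometry only under the truncation. Her figure could therefore imply that the filmed cells divided when they never did. Moving every assay into the microscopy stock could instead understate the gene's activity.

She should make BUD4 a variable.

1. Assemble control, DMA2-only, homolog-only and combined strains with each BUD4 allele, making eight. Keep the native truncation, because deleting BUD4 largely relieves the septin block by itself.

2. Give all eight the same markers, such as Shs1-mCherry and Myo1-GFP. Inspect uninduced cultures, since full-length Bud4 can harm some sensitized strains before induction.

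3. Run spot assays and cytometry on all eight. Add galactose 30 minutes before release from G1 and sample into the second cycle. A returning 1C peak indicates division, and rising 4C indicates replication without separation.

4. Film the four corrected strains about every two minutes, along with at least the truncated DMA2-only and combined strains.

5. Score collars as split, cleared or persistent, since rescued cells often lose septins without making two rings. Score constriction separately, remembering that it normally follows splitting by four to five minutes. Use rebudding to exclude mitotic arrest.

6. Confirm the unsuppressed defect under each allele. Combine clearance, constriction, division and growth within each background, and only then compare backgrounds. Constriction without returning 1C suggests faulty septation or separation, and colonies do not prove timely division.

The mechanism is unknown, and some rescues succeed with full-length Bud4. Her homolog may behave either way, so the figure should show which steps it restores with each allele.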